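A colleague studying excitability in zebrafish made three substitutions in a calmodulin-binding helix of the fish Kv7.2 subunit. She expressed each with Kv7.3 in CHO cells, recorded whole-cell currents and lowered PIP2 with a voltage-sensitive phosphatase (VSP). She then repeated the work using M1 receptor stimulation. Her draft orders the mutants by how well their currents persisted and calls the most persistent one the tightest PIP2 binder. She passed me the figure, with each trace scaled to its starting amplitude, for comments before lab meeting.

The figure supports reduced sensitivity to depletion, but the affinity order could be backwards. Decay reports affinity only when channels equilibrate quickly with PIP2 or a mutation mainly alters unbinding. A channel that exchanges the lipid slowly in both directions could outlast wild type in both assays while needing more PIP2. The receptor experiment is therefore no independent check.

What decides the direction is the amplitude she scaled away. I recommend these steps.

1. Express wild type and every mutant with and without the PIP2-synthesizing kinase PIP5K, fixing channel DNA amounts and subunit ratios.
2. Record absolute current density at a saturating voltage, such as +40 mV. Activation midpoints cannot replace this measurement.
3. Calculate F as mean density with PIP5K divided by mean density without it. Compare with wild-type fish channels of identical subunit composition, bootstrap the differences and leave unresolved pairs tied.
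4. Measure surface expression and include a pore mutant as a control. Low basal current with normal surface expression and full rescue supports a greater PIP2 requirement. List partial rescues separately, since very weak binding or faulty conduction, coupling or trafficking could explain them.
5. In separate VSP cells, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Take decay and recovery half-times, because the curves can be sigmoidal.
6. Read large F with faster decay as lower apparent affinity, and small F with healthy basal current and slower decay as higher. Large F with slower decay and recovery suggests a greater requirement with altered kinetics. Do not derive a dissociation constant from the rates.

Evidence for such reversals is narrow, and slow exchange remains a hypothesis. Rescue also cannot distinguish binding from gating, so she should confirm key rankings with diC8-PIP2 concentration-response curves in excised patches.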